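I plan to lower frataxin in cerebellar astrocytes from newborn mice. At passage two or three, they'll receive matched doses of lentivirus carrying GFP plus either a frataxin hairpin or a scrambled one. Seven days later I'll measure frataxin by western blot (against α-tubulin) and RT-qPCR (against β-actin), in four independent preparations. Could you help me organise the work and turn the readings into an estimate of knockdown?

Let's start with the clocks. Hairpin expression takes roughly two days to establish, and the message falls soon afterwards. If we take a rough frataxin half-life of one to two days, the remaining five days leave about 3–18% of the protein that is destined to disappear, and less if the cells divide. Day seven should therefore be near the plateau.

Could infection, GFP or hairpin expression shift the baseline? Both arms carry that burden at matched doses, so shared effects largely cancel. Even a scramble-specific 10% drop would only turn a true 70% knockdown into an apparent 67%. Seriously misleading us would take a much larger shift, which is unlikely at a dose that leaves the cells healthy.

Next we ask what saturates. Frataxin is scarce and tubulin abundant, so the roughly 20–30 µg of lysate we need for one could flatten the signal from the other. A dilution series of control lysate will give us a load and exposures at which both respond linearly.

We can go ahead as planned. We split each preparation between the two viruses, aiming for similar GFP-positive fractions above roughly 80%, since 90% silencing in 80% of cells reads as 72% overall. On day seven we harvest parallel wells for RNA and protein, and run each pair on the same plate or blot, using a gel and membrane suited to mature frataxin at about 14 kDa. For protein, the fraction remaining is frataxin/tubulin in the hairpin sample divided by that ratio in its scrambled partner. For RNA, we subtract actin Ct from frataxin Ct, take hairpin minus scrambled as ΔΔCt, and calculate 2^(−ΔΔCt), given efficiencies near 100%. Knockdown is one minus the fraction remaining, so a ΔΔCt of two means 75%. We average the four log ratios, back-transform the mean and confidence interval, and report RNA and protein separately, with protein as the main estimate.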